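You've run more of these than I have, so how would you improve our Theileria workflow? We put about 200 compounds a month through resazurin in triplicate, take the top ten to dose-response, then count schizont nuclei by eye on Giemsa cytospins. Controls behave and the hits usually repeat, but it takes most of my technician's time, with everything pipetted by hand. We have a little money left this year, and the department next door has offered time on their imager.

I'd take the imager time and automate the nuclear counts, which are probably your slowest and most subjective step. The screen sounds healthy, so the other changes are mainly about saving labour.

1. Replace cytospins with 96-well imaging plates. Spin about 20,000 cells per well onto poly-L-lysine, fix in 4% paraformaldehyde, permeabilise, and stain with DAPI and a schizont antibody (TaSP for T. annulata, PIM for T. parva).
2. Take short z-stacks at 40x or higher and analyse a few hundred cells per well in CellProfiler. Compare a buparvaquone titration against Giemsa before switching. If the nuclei won't resolve, use schizont area, since percentage infected misses shrunken schizonts.
3. Screen in single wells, then retest the best 20 or so in triplicate. That cuts about eight plates to four. Check first by reanalysing old runs to see whether one replicate would have caught your confirmed hits.
4. Spend the money on an electronic multichannel, or a used bulk dispenser if it stretches that far. Your throughput doesn't justify a robot.
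5. If you don't already, run uninfected bovine cells alongside the dose-responses to drop generally toxic compounds.

Once imaging works, use it on all 200 compounds and pick hits on parasite nuclei per cell, with host counts alongside. A compound can deplete the parasite while the host keeps growing, so it would never reach your resazurin top ten. How common that is remains unclear, so run both for a couple of months to see what you gain.

Keep resazurin for toxicity and as a fallback, since it's cheap and doesn't depend on next door's calendar. Before buying anything, have your technician log a week's tasks. If compound dilution dominates, start by batch-preparing frozen, single-use dosing plates.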